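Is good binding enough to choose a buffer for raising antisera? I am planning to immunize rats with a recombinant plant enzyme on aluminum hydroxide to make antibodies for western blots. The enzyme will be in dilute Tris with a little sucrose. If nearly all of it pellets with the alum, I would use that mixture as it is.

Binding alone cannot tell you how well a mixture immunizes. In mice, influenza hemagglutinin stem protein on alum gives lower titers in salt-free Tris–sucrose than with 140 mM NaCl, although pH matches and over 90% binds in both. Your enzyme might respond to salt similarly in rats.

The precaution costs very little. Prepare a second mixture with 140 mM NaCl in the final volume, keeping antigen, Tris, pH and aluminum the same, and measure its adsorption too. Immunize a group with each, and choose by enzyme-specific IgG.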